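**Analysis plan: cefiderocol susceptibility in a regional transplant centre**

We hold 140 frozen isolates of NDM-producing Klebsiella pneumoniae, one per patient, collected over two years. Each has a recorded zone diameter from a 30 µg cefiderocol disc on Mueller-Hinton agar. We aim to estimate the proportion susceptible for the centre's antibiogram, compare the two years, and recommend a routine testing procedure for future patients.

**1. Assign categories by broth microdilution.** Discs can falsely indicate resistance in these organisms, even below the area of technical uncertainty (ATU). Resolving ATU results alone could greatly understate susceptibility, so every small zone needs confirmation. We will also test the large-zone isolates to evaluate our discs.

**2. Run the assay.** We will use iron-depleted, cation-adjusted Mueller-Hinton broth, or a validated commercial equivalent checked against EUCAST's product warnings. Wells will be inoculated at 5 × 10⁵ CFU/mL and incubated in air at 35 ± 1°C for 18 ± 2 hours.

**3. Read the plates.** The minimum inhibitory concentration (MIC) is the first well with a button under 1 mm or only faint haze, unless kit instructions differ. Subject to current breakpoints, ≤2 mg/L is susceptible and higher values are resistant.

**4. Calculate susceptibility.** We will divide MIC-susceptible isolates by all isolates tested, overall and by year, and state the method. Disc-only rates will be labelled provisional lower estimates and will not support claims of spreading resistance.

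**5. Compare methods.** We will tabulate MIC categories above, within and below the ATU. For the following measures, ATU zones will be categorised by the breakpoint alone.

- Categorical agreement is matching categories divided by all isolates, and should reach 90%.
- The major error rate is falsely resistant results divided by MIC-susceptible isolates, and should not exceed 3%.
- The very major error rate is falsely susceptible results divided by MIC-resistant isolates, and will be imprecise if few are resistant.

**6. Check disagreements.** A reference laboratory will retest some discordant isolates, since commercial microdilution also makes errors.

**7. Set routine practice.** Unless our comparison supports trusting small zones, only susceptible zones outside the ATU will be released directly. If most discs need confirmation, microdilution will become the primary test.

Existing evidence covers few materials and clones and lacks clinical outcomes, so we will apply no outside correction factor.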